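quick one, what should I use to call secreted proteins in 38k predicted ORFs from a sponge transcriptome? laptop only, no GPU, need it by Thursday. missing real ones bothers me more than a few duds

Use SignalP 6.0 in fast mode with the organism set to eukarya, add Phobius, and keep anything that either calls as having a signal peptide. Taking both sets suits your preference for sensitivity, and neither needs a GPU. Both are free for academic use, but request the downloads today.

For SignalP, strip the stop asterisks and shorten the headers, then set --format none so it doesn't write files for every protein. Expect hours to overnight, and time 500 sequences first to check. Run batches of a few thousand with sleep disabled, so a crash costs little. To loosen it further, also keep anything with a signal peptide probability above about 0.3. If it's too slow or won't install, SignalP 5.0 is quick on a CPU and good enough here. Phobius also has a web server if the local install gives trouble.

Give Phobius the full-length proteins, since it also finds transmembrane helices. Even a "complete" ORF can start too far upstream, pushing its signal peptide inward where Phobius may call it a helix. For negatives with a helix starting in the first 70 residues (a rough guess), trim to the nearest methionine before it, rerun, and keep those that gain a signal peptide. Then move candidates with helices beyond the signal peptide to a separate membrane list, but don't discard one for a lone helix in the first 30 or so residues, which is often the signal peptide itself.

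Your biggest source of misses will probably be ORFs truncated at the 5′ end, because no predictor can see a signal peptide that wasn't assembled. Search those with DIAMOND against Swiss-Prot and the Amphimedon and Ephydatia proteins, and keep them as possibles if their best full-length match is secreted or has a signal peptide. If you used TransDecoder, also retry the 5′ partials from their first methionine, since some are complete proteins with translated UTR in front. Its default 100-residue minimum loses small secreted proteins too, so rerun at 50 if time allows.

Rank the final list with calls from both programs first, then single calls, then those rescued by trimming or homology. Trimming can make a real membrane anchor look like a signal peptide, so trust those rescues more if homologs begin near the new start.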